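A lump of unorganised tissue is all that some eggplant varieties produce when their anthers are cultured on standard embryo-inducing medium. The same varieties can yield embryos on a medium with less salt, less sugar and another hormone, though the decisive ingredient is unknown. An apparent incapacity can thus belong to the pairing of candidate and recipe.

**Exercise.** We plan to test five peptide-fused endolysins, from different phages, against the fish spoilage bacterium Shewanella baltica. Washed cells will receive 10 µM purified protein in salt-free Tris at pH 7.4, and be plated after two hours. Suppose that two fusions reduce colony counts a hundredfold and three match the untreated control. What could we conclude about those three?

**Solution.** Proteins of different origin are being judged under one recipe. Any whose working range lies elsewhere will score poorly, whatever its ability. The three negatives stand where the unproductive eggplants stood, with buffer in place of medium, so calling them inactive could waste good enzymes. We could report only no detectable killing under these conditions.

With Salmonella, a fusion that fails in this buffer can kill in HEPES at the same pH, or in more alkaline Tris. The mechanism is unknown, and whether Shewanella behaves similarly needs checking. Retest all five in 20 mM Tris and HEPES, each at pH 7.4 and 8.0, sampling over 12 hours against matched controls. Accept a rescue if it reaches a preset threshold, such as tenfold killing, in three independent cultures.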